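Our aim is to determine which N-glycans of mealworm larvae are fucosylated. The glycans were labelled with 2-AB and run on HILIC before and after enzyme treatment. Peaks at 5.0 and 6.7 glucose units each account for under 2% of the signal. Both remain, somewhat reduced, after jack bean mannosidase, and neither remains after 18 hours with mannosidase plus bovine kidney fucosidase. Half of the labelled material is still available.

Both peaks will stay outside the fucosylated total pending two checks. We will treat one aliquot with β-N-acetylglucosaminidase alone, where movement to about 4.3 and 6.2 units will indicate terminal GlcNAc. We will also require a mass that includes fucose (146.06 Da).

These checks are necessary because the fucosidase can carry up to roughly 0.2% glucosaminidase, apparently enough overnight to expose fucose-free glycans to mannosidase. As that mechanism lacks direct proof, we will also incubate our lot with a non-fucosylated, GlcNAc-terminated standard under matching conditions.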